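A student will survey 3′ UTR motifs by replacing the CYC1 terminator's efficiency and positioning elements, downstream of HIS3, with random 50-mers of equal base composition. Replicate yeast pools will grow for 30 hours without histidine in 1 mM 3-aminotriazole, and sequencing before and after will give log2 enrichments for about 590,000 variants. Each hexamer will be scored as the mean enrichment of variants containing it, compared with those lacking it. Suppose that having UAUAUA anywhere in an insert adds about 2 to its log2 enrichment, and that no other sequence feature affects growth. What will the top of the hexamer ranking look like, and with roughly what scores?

Let's start with the real motif. A 50-mer has 45 hexamer positions, and there are 4,096 hexamers, so about 1% of inserts, roughly 6,000, contain any given one. Inserts with UAUAUA gain 2 and those without it gain nothing, so it scores about 2.

Now we need to ask whether an inactive hexamer can inherit some of that effect. Its score will be roughly 2 times the fraction of its carriers that also contain UAUAUA. For an unrelated sequence, that fraction matches the background and cancels. For an overlapping sequence, it can be large.

Take AUAUAU. A U immediately before it or an A immediately after it creates UAUAUA. The chance of at least one is 1 minus (3/4) squared, or 7/16. Counting each insert only once, since longer alternating runs contain repeat copies, brings that to about 40%. We therefore expect a score near 0.8 with no activity of its own.

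Next we have hexamers that can complete the motif on only one side. AUAUAA, AUAUAC and AUAUAG need a preceding U, while CUAUAU, GUAUAU and UUAUAU need a following A. Each gets it a quarter of the time and scores about 0.5. Hexamers needing two particular flanking bases get them one time in sixteen and score about 0.12. With thousands of carriers each, the larger scores will be highly reproducible, because the overlap is built into the sequences.

So we should see UAUAUA first at about 2, AUAUAU second at roughly 0.8, those six neighbours at roughly 0.5, and then about thirty hexamers of the form UAUANN or NNUAUA at roughly 0.1. It will look like a family of AU-rich motifs of graded strength, although only one does anything. The student should rescore after removing all inserts containing UAUAUA, or fit the hexamers jointly, and the runners-up should then fall to about zero.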